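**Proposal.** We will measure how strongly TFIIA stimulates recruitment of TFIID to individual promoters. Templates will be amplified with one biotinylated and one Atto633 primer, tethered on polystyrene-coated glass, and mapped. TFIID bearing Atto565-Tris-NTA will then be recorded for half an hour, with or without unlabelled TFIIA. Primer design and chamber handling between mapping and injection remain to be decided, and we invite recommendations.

**Review.** As written, a group needed only for locating the substrate remains on it during the functional measurement. Such groups add bulk, charge or greasy surface, and if that shifts the baseline, the effect of a treatment is distorted too. In Toxoplasma, a fluorescent degradation tag can impair a kinase, probably by its bulk, so much that destroying the kinase causes no further loss of gliding.

Here the vulnerable baseline is recruitment without TFIIA, and it would shift upward. Atto633 can bind Atto565-Tris-NTA nonspecifically, although the evidence gives no magnitude. These events coincide with templates and would pass through off-target correction. Added to both conditions, they would shrink the fold stimulation and understate TFIIA's contribution.

I recommend cleaving off the dye before either protein enters. Photobleaching would leave an attached product of unknown stickiness. Include a unique NdeI site about six bases from the labelled 5′ end, so that cutting releases roughly ten nucleotides and spares the footprint and its flanks. Establish digestion time by following spot loss to a plateau against a no-enzyme control. In each experiment, map under weak illumination, digest without moving the stage, wash thoroughly, and score only saved positions that have gone dark.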